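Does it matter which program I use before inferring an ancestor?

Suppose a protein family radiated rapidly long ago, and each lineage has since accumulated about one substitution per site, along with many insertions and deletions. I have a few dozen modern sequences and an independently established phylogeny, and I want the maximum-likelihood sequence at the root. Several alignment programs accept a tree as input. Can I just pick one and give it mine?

Best answer: No, because programs respond differently. In families like this, the correct guide tree helps PRANK at every depth, yet can make PAGAN and Clustal Omega worse near the root, for unknown reasons. Make MAFFT L-INS-i (`--localpair --maxiterate 1000`) your first choice, or E-INS-i for several domains, and tree-guided PRANK your second. Infer the root from each untrimmed alignment using your phylogeny, and treat conflicts as unresolved. Watch for inflated ancestor length, because separating homologous residues appears more harmful than merging unrelated ones. Support comes only from simulated proteins, so test the ranking on sequences simulated along your own tree.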